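Golden brown or blue: those are the colours you see when you add trypan blue to coral algae preserved in formalin. Every cell is now dead. Yet those that were alive at fixation reportedly still keep the dye out, for reasons unknown. What I want you to notice is that a test can depend on one feature that outlasts the organism.

Now let's take a sampling problem.

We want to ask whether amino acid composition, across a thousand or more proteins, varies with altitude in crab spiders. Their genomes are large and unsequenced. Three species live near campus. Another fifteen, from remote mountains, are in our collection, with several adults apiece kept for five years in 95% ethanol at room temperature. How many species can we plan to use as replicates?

If you said three, you excluded samples because of their treatment, without asking what the measurement requires. That habit undercounts usable material whenever the necessary feature is tougher than the whole. The algae need only to exclude dye, and our spiders need only to supply overlapping pieces of RNA. Discard them, and we lose every mountain replicate.

The algae can't tell us whether RNA lasts. That is a separate fact about spiders: after years in 95% ethanol they can still yield thousands of shared single-copy genes, probably because dehydration slows decay. So plan provisionally for eighteen species. Set vouchers aside, grind a few whole animals over liquid nitrogen, and extract each with 900 µl of TRIzol and 8 µl of glycogen. Sequence amplified cDNA, and count the shared genes that you assemble. Keep spares, and settle the final sample size after that pilot.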